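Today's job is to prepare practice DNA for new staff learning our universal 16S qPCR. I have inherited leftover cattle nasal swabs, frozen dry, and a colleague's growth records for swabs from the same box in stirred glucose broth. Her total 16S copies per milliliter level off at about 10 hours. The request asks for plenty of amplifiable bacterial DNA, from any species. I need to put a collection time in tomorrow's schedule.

My instinct is to collect at the plateau. Is there any reason to wait?

There would be if someone needed particular respiratory species. Total 16S mostly follows the abundant bacteria, and a minority such as *Histophilus somni* can go on rising for several hours after that curve flattens. For such a request, I would follow each target by its own qPCR in known-positive swabs before choosing a time.

But this request accepts any species. The quantity I am supplying is total bacterial template, and that is what my colleague measured. A late grower too scarce to move her curve is also too scarce to improve my yield, and nobody will draw conclusions from its absence.

I will therefore keep her broth and incubation conditions, start at seven in the morning and pellet at five. After extraction, I will measure the DNA and check that a dilution series amplifies properly beside a no-template control. The tubes will be labeled as mixed bacterial DNA of unspecified composition. Ten hours is the right choice.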